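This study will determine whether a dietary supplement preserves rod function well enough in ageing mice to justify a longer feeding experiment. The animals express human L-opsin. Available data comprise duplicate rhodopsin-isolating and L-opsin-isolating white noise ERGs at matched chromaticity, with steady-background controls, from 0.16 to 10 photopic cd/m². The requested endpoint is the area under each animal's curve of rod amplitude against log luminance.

The usual first move would be to measure every trough and peak and integrate across all luminances. However, from about 2.5 cd/m² upward, rhodopsin stimulation can evoke an inverted cone-like waveform nearly as large as the L-opsin response. Counting it would inflate the area and could create or conceal a dietary benefit.

We will therefore classify waveforms first, blind to diet.

1. Responses and noise controls will be cross-correlated with pigment excitation, and duplicates correlated to assess reliability.
2. Each rhodopsin trace exceeding noise will be compared, by signed correlation, with the dimmest rod trace and the negated L-opsin trace at its luminance.
3. The area will cover only levels showing reproducible, normal rod shapes in both groups. Amplitude will run from the first trough, N1, to the following peak, P1.
4. Inverted responses will be reported separately, with neither sign reversal nor zero substitution.

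The decision to continue will rest on this restricted area. Because evidence across laboratories is inconsistent, the analyst must verify the presence and position of the transition in each group.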